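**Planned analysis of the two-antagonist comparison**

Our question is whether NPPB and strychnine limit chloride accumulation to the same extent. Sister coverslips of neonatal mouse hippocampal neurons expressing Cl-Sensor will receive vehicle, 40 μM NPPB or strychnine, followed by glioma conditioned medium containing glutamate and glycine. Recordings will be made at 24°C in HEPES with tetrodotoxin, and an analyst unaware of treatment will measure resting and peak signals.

All comparisons will be two-sided, because scoring only inhibition would miss known effects. In this preparation, strychnine enlarges the evoked signal, while NPPB reduces it and elevates the baseline.

Resting shifts will be measured against at least 4 minutes of matched vehicle, after the drug alone has settled for 3–4 minutes. Evoked amplitudes will be analyzed separately, alongside current-clamp measurements of resting voltage and evoked depolarization.

Any treatment producing an increase will be repeated with all solutions at 8 mM chloride. NaCl and KCl will be replaced by 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, with 2 mM each of calcium and magnesium chloride retained. We expect this largely to remove the NPPB baseline rise, on the limited basis of a few cells without pH monitoring. Persistent increases will be examined for acidification and optical interference.

No recording will be excluded because its signal rises under a blocker. Increases lost in low chloride will enter the primary analysis as probable chloride accumulation.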